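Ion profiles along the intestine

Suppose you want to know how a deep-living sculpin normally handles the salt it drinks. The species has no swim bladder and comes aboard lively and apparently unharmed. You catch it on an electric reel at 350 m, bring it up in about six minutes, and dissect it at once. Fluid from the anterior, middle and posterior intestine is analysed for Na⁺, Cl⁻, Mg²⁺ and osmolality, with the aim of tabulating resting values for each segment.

Let fish recover in aerated seawater at bottom temperature before taking resting samples. Allow nine days or more, the last four unfed and undisturbed. The minimum is unknown, so check that values plateau.

Even without a swim bladder, a few minutes of upward dragging probably forces seawater into the intestine. This raises anterior Na⁺, Cl⁻ and osmolality and dilutes Mg²⁺, producing a profile that resembles progressive absorption. Prompt dissection cannot undo it. Build the table from recovered fish, and list deck samples separately as a comparison affected by capture.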